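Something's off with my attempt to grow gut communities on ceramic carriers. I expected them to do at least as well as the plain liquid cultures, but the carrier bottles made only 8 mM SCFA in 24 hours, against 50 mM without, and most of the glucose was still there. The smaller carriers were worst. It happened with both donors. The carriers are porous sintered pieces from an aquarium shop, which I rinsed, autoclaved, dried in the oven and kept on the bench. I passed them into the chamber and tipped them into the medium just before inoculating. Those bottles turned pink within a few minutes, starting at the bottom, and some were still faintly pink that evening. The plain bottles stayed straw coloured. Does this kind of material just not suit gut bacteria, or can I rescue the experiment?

You can very likely rescue it, because this looks like oxygen carried in with the ceramic. Dry pores hold air that a quick airlock cycle may not clear, and resazurin turning pink from the bottom points straight at the carriers. Smaller pieces probably released it faster.

1. Submerge the carriers in water and pull a vacuum, or boil them, until air stops escaping. Autoclave them submerged and skip the oven.

2. Move them into the chamber while still warm, and leave them loosely capped for 48 hours in reduced medium containing 0.5 g/L cysteine hydrochloride.

3. Replace that with fresh reduced medium, and inoculate only once the bottles have stayed free of pink overnight, including after a swirl.

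To confirm it before using another donor, put dry and treated carriers in sterile medium beside a plain bottle. Only the dry ones should turn pink. Check pH the next day too, as some aquarium ceramics leach alkali. If it has moved more than about 0.2, soak them overnight in 0.1 M HCl and rinse to neutral before degassing.

If SCFA stays low with no pink and normal pH, suspect another leachate and switch to sintered borosilicate glass, prepared the same way. When comparing yields, count the medium held in the pores so that every bottle has the same liquid volume and glucose.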